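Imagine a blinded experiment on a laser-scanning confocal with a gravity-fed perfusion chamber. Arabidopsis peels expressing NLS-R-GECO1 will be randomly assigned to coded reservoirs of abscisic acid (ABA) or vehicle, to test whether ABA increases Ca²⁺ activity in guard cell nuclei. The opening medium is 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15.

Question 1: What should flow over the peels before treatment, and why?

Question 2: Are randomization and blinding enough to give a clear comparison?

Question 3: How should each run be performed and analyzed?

Answer 1: Perfuse with medium made without CaCl₂ during the baseline, having first opened the stomata in the complete recipe. Although 20 µM sounds negligible, guard cell nuclei in perfused Arabidopsis peels show Ca²⁺ fluctuations that depend on it, with no ABA applied. Leaving it out largely prevents them, requires no chelator, and still allows fluctuations after the hormone. The activity comes from the cells in their medium, so confocal optics and gravity flow do not change the advice.

Answer 2: They are not. These measures guard against bias in assigning and scoring peels, but in complete medium both groups would already be active. Each trace would be normalized to an unsteady reference, and a peak falling within the baseline would raise that reference and make later signals look smaller. Nor could a peak in a treated nucleus simply be assigned to ABA. The vehicle group remains necessary because it reveals the effect of switching reservoirs.

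Answer 3: Keep the peels under constant light for 3 h in complete opening medium. Meanwhile, fill the first reservoir with medium lacking CaCl₂, and use that same medium to prepare the coded solutions of 20 µM ABA and matching vehicle. Mount a peel and scan once every 10 s. Collect 5 min from the first reservoir, 45 min from the assigned coded reservoir, and a last 5 min in 100 mM CaCl₂ to verify that the sensor responds.

Express each nuclear trace as (F − F₀)/F₀, where F is the fluorescence in a frame and F₀ is its average over the first 5 min. Score peaks within the 45 min treatment while still blinded, then break the code and report the activity in the ABA group beyond that in the vehicle group.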